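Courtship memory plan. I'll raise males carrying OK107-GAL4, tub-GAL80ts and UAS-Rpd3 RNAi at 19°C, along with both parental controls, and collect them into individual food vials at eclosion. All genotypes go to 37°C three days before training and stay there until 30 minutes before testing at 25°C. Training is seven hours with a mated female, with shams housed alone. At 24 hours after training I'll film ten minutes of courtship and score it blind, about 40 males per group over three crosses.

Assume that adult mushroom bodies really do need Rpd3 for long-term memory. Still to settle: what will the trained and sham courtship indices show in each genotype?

Let's follow the flies through the schedule. We need warmth to inactivate GAL80ts, and 29 to 30°C does that. But 37°C is a heat-shock temperature for Drosophila, normally applied for an hour or so. Here we hold it for three days before training and another day or more afterwards, when survival is roughly a matter of hours.

We might hope that heat cancels out because every genotype gets it. That is reasonable at 29°C, where flies can still court and learn, and the parental controls would expose any modest memory cost. At 37°C we lose the controls too, and thirty minutes at 25°C cannot undo the damage.

So we should expect no usable courtship indices in any genotype, trained or sham, because essentially all the males will die before training. Any survivor would be too impaired to tell us about memory.

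We should rear at 19°C and shift adults to 29 to 30°C, keeping the vials humid and adding unshifted controls. Then, given adequate knockdown, we expect trained males of both parental controls to court less than their shams, while trained RNAi males court about as much as theirs.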